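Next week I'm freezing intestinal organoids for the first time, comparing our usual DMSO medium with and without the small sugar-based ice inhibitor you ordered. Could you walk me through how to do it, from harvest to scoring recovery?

Split one pooled harvest into at least three vials per condition, and replate an equal portion unfrozen as your reference.

1. Harvest small, healthy organoids two to four days after passage, using cold medium and BSA-coated tips to limit sticking.
2. Break them into fragments, wash away the matrix, and spin at 200 to 300 g for five minutes.
3. Resuspend about 200 fragments per mL of cold medium, matching final DMSO at 10%. Predissolve the inhibitor at the supplier's suggested concentration.
4. Promptly freeze 1 mL vials at 1°C per minute to −80°C, transferring to nitrogen the next day.
5. Thaw quickly at 37°C, dilute tenfold, spin and embed. Include 10 µM Y-27632 for two days.
6. Count growing organoids blind on days three and seven, relative to fragments frozen.

If both groups recover well, repeat at 5% DMSO, where a benefit should be easier to see. If the inhibitor does nothing or harms recovery, it may need warmth and time to act, though this is uncertain for organoids. Try ten minutes with it at room temperature before adding cold DMSO medium, alongside a matched control.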